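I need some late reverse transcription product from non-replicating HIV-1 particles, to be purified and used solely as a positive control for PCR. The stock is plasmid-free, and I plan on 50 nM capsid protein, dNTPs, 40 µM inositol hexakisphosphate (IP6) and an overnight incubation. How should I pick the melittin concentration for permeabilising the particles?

You might fear harvesting plasmid instead of new DNA, but your stock excludes that.

Judging conditions by output alone can hide which of two mechanisms sustains it. Below about 2.5 µg/mL melittin, these particles can make late DNA without IP6, possibly because remaining membrane protects the core. That misleads anyone who interprets the DNA as evidence about capsid stability. It may happen in your tubes too, but you want only the purified product, which serves equally well whatever protected the core.

Choose by yield in the usual way. Try a few doses, such as 2.5, 5 and 10 µg/mL, all with IP6, and incubate for 16 hours at 37°C. Measure late copies, keep the most productive condition and purify the DNA.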